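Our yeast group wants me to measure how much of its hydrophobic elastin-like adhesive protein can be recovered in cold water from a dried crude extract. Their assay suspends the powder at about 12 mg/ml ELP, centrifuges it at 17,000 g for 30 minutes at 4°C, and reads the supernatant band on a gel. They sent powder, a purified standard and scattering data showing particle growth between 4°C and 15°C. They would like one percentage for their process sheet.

Any percentage I give will need a spin time attached. The assay runs right where this material starts to aggregate, so the result partly reflects how long early aggregates have had to settle. Most of the ELP should stay up, but half an hour might remove about a third, where a couple of minutes might remove a fifth or less. I cannot assume those rough sizes carry over to a yeast extract.

I will divide one suspension into tubes for 2, 5, 10, 20 and 30 minutes and check that each comes out cold. Both fractions go on the gel beside the standard. After scaling each band for dilution and fraction volume, I get recovery = supernatant ELP ÷ (supernatant ELP + pellet ELP).

For the process sheet, I will report recovery at the earliest time that clears contaminants, together with force, temperature and concentration. If the group wants a better yield, that shorter spin comes before any urea. At 4 M, urea could leave them unable to collect the adhesive by warming.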